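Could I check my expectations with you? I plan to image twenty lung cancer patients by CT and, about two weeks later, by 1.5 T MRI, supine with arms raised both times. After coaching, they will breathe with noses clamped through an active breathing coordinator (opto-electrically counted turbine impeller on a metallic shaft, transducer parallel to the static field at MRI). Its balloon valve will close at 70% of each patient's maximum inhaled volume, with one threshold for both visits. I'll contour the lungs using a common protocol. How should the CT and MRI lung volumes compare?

Held lung volume is the starting end-expiratory volume plus the volume admitted before the valve closes. Posture and threshold are matched, so a systematic difference in inflation would most obviously arise if the turbine read differently in the magnet.

Eddy currents could in principle brake the shaft, causing under-reading and greater inflation at MRI. However, a shaft spinning about an axis parallel to the field experiences essentially no changing flux, and its small radius leaves little braking torque even with modest misalignment. Optical counting is also insensitive to the field. As a rough estimate, with 2 litres inhaled and a held volume of 4.5 litres, a 5% increase in lung volume would require about 10% under-reading, which is implausible in this geometry.

The starting volume can drift between visits, and MRI shows lung boundaries less sharply than CT. Each might contribute roughly 100 to 200 ml, or a few percent. A new effusion or lobar collapse could produce an individual outlier, but would be visible on the images.

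CT and MRI lung volumes should therefore agree closely, probably within a few percent on average, with somewhat greater individual scatter. A small consistent offset would more likely reflect contouring than magnetic braking.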